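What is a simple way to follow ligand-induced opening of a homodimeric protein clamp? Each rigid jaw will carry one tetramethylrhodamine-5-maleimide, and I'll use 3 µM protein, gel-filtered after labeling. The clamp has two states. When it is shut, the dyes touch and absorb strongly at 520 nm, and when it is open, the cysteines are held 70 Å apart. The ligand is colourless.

Leftover free dye is the common worry, but your gel filtration deals with that.

Short attachments on a rigid frame also invite thought, since probes that are released from an awkward angle can associate better while moving apart. Rhodamines at an opening channel gate can behave this way, probably because they gain freedom to stack while remaining neighbours.

Remaining neighbours is essential, and your open state rules it out. Two of these dyes cannot bridge 70 Å in any orientation. They stack in the shut clamp and cannot stack in the open one, so opening must reduce the dimer band.

An ordinary absorbance titration is enough. Scan from 450 to 620 nm after each ligand addition, continue until the spectrum stops changing, and take the falling A520/A554 ratio as your measure of opening.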